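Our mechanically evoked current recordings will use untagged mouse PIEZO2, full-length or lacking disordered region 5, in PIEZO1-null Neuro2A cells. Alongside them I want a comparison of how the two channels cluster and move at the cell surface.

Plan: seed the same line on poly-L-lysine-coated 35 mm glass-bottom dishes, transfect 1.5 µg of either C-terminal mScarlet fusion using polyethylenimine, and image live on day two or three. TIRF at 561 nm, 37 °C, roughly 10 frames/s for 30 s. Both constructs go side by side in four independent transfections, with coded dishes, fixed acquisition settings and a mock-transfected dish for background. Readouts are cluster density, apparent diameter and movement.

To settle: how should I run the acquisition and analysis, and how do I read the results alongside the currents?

The obvious reading is that a reproducible difference between the fusions reflects the loss of region 5, since cells, transfection and imaging are matched and the dishes are coded.

What could undo it is that we image tagged channels but record untagged ones. To mislead us, mScarlet would have to dominate clustering or affect one construct differently. It is monomeric, about a tenth the mass of a PIEZO2 subunit, and attached at the same position in both. PIEZO channels also generally tolerate C-terminal fluorescent proteins, so neither possibility is likely.

For acquisition, equilibrate dishes at 37 °C, alternate their order and match the day after transfection. Keep the TIRF angle fixed and avoid saturation. Aim for roughly 10–15 healthy cells per construct per transfection, chosen by a preset brightness range in which puncta are separable.

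Set one detection threshold using the mock dish. Measure density per footprint area and fitted spot width in the first frames, before much bleaching. Widths near 250–300 nm are diffraction limited, so report spot intensity too. Track with identical linking settings, and calculate short-lag diffusion coefficients and the immobile fraction. Summarize by cell, then compare the four paired transfection means before interpreting any trend.

Smaller currents with fewer puncta of similar brightness would suggest less channel at or near the surface. Altered currents with unchanged imaging would favour a change in gating, conductance or force coupling. If clustering or mobility changes along with the currents, region 5 influences both, although one change need not cause the other.

The straightforward reading holds. Run the comparison as planned, and interpret consistent differences as effects of the deletion alongside the untagged recordings.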